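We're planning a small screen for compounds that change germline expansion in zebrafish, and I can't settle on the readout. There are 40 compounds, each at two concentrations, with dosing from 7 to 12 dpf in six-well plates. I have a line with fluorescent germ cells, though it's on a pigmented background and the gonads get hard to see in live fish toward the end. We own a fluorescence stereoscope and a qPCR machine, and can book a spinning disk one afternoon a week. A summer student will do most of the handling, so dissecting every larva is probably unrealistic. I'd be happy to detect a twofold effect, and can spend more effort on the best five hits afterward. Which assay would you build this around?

I'd build it around qPCR for vasa (ddx4) in pooled whole larvae. Pigment doesn't matter, nothing needs dissecting, and a twofold change is one cycle, which is detectable with good replication.

Use three wells per condition, each with about ten larvae in 8 mL, and treat each well as one sample. That makes 240 samples plus controls, so split them across four to six runs, with vehicle wells in each and clutches mixed evenly. Keep DMSO at 0.1%, feed rotifers, and renew the solutions daily after feeding. Normalize to two reference genes, such as eef1a1l1 and rpl13a. Photograph each group before lysis for body length, because anything that slows feeding or growth can look like a germline hit.

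First, run six vehicle wells at both 7 and 12 dpf. You want a clear rise in vasa and a standard deviation between wells of about 0.4 cycles or less. If expansion has barely begun, extend to 14 dpf.

Expression can change without cell number changing, so retest hits with a second marker such as piwil1. Then count germ cells on the spinning disk for the best five, using 15 to 20 larvae each. For a relative proliferation index, stain for Vasa and tyramide-amplified phospho-histone H3, scoring germ cells with signal throughout the nucleus. EdU immersion at this age can miss dividing germ cells even when the soma labels well. That may not hold in every lab, so check germ cell labeling in untreated larvae before relying on EdU.

If qPCR proves too noisy, try stereoscope measurements of fluorescent gonad area after briefly contracting the pigment with epinephrine. That becomes the better primary assay if you can get the reporter onto a casper background.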